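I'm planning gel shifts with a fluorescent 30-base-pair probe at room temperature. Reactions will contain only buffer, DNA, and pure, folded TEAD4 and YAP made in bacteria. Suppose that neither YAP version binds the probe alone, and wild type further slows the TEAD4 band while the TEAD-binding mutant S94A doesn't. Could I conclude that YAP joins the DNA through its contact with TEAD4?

Interface mutants can deceive when several partners use the altered surface, because the loss of any of them might explain the result. In mammary cells, S94A also loosens YAP's association with SRF, and blocks IL6 induction even though removing TEAD raises it. There you would test the requirement by depleting TEAD under wild-type YAP.

That confusion needs a second partner to be present, and your tubes have none. TEAD4 is the only other protein, and YAP doesn't hold the probe by itself. Read the gel in the ordinary way: YAP is recruited by TEAD4, through a contact that depends on serine 94.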